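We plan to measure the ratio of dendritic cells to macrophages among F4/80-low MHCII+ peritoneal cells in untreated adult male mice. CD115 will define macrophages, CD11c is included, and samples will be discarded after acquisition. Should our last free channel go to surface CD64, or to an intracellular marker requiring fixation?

Fixation kills cells, but nobody needs these alive.

The weak point is a lineage defined by one molecule. Such rules hold where they were tested, and can sweep in unrelated cells elsewhere. Helper T cells bearing CD25 and CD127 are mostly conventional in blood, yet in breast tumours they can resemble regulatory cells, so the blood rule pads the conventional count.

In this cavity, CD115 also captures apparent dendritic cells. Moving them from numerator to denominator would make the ratio too low twice over.

Spend the channel on intracellular RELMα. The CD115+ CD11c+ cells contain both lineages, and it happens that CD64 cannot separate them, while CD206 does so only partly. After cold surface staining, fix, permeabilise and stain, using a fluorescence-minus-one control for the cutoff. Within that subset only, score RELMα+ cells as macrophages and RELMα− cells as dendritic cells, then calculate each mouse's ratio.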